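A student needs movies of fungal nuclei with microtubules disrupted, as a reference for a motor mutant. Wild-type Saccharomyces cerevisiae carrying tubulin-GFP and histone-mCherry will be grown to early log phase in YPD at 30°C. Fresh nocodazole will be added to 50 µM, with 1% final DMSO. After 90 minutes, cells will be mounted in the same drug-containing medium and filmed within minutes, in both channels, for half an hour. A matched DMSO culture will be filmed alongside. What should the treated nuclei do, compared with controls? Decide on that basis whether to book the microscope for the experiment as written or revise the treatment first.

Nocodazole at 50 µM is about 15 µg/mL, a standard dose for depolymerizing microtubules in budding yeast, and fresh drug in YPD with 1% DMSO is a suitable way to deliver it. Ninety minutes at 30°C is roughly one cell cycle, so most cells should have reached the spindle checkpoint and be accumulating with large buds and a single undivided nucleus. Tubulin-GFP should be largely diffuse, perhaps with residual dots at the spindle pole bodies.

Nuclear positioning in this yeast depends on cytoplasmic microtubules. Treated nuclei should therefore lose their directed migration to the bud neck and their rapid oscillations, and should not elongate through the neck or divide. They may still jiggle, drift or change shape, since thermal motion and other cellular forces remain. Controls should show dynamic microtubules, nuclei aligning at the neck, and anaphase in a fraction of the cells during the half hour.

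Microtubules recover quickly after washout, but mounting in the same drug-containing medium removes that concern. Escape from arrest becomes more likely over prolonged incubations, whereas this experiment ends at about two hours. Incomplete depolymerization would be visible in the tubulin channel of the very cells being filmed, so a separate pilot would add little. YPD raises the green background, but the control spindles will show whether microtubules are detectable, and the nuclei are tracked in red. The matched DMSO culture also accounts for solvent and illumination effects. The treated population will be enriched for large buds, but bud size is visible in the movies and allows comparison with similar control cells.

The treatment should give the intended reference of largely stationary, undivided nuclei in cells with visibly disrupted microtubules. The student should book the microscope and run the experiment as written.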